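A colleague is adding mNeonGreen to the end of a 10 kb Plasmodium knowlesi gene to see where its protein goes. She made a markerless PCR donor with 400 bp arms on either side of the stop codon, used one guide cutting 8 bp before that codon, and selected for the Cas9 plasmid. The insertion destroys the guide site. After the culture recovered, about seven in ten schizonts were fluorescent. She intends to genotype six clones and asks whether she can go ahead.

The cut is only 8 bp from the insertion point, so both arms sit beside it. The gene's 10 kb length has no bearing on the donor design, and she can go ahead.

Arm length becomes a concern when an edit pushes the arms kilobases from the cut, as removing this whole gene with a central guide would. The edited fraction then declines gradually, and going from 400 to 800 bp recovers much of the loss. Beside the cut, either length can be expected to give roughly three quarters edited parasites. Rebuilding her donor would cost weeks for very little gain.

She also counted at the right time, after recovery, when unintegrated donor should no longer inflate the signal. For a 95% chance of at least one edited clone, she needs ln(0.05)/ln(1 − p) clones, where p is the edited fraction. At 0.7 this rounds up to three, so six should leave spares. She should clone by limiting dilution as usual, then check both junctions and confirm that the untagged allele is absent.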